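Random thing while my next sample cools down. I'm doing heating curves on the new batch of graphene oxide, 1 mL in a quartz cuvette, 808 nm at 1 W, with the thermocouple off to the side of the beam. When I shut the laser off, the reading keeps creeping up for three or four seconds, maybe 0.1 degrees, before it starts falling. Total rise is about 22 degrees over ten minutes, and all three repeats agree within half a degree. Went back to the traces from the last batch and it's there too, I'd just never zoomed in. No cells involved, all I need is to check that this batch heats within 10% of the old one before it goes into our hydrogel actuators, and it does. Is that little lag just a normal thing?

Yes, that's normal. The liquid in the beam is slightly hotter than the liquid around your thermocouple, so heat keeps reaching the probe by convection and conduction for a few seconds after the laser goes off. The probe's own response time can add a little delay too.

At 0.1 degrees in 22, it's about 0.5% of the rise, smaller than your spread between repeats and far inside your 10% limit. There's nothing to correct or rerun, so go ahead and use the batch in your actuators.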